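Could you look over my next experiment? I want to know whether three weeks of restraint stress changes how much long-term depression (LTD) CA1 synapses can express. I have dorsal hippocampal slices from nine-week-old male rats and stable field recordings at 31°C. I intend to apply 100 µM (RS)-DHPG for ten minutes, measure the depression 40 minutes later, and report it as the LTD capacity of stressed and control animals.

Change the concentration first. Expect 100 µM to give only about half-maximal LTD, because the dorsal EC50 is near 120 µM. Stress could change the response there by shifting sensitivity while leaving capacity untouched.

1. In each group, give separate slices vehicle or 10, 30, 100, 300, 1,000 or 3,000 µM. If you can afford only one concentration, choose 1 mM. Dissolve the drug freshly in saline and check the pH.
2. Keep slice position and cutting method constant.
3. Before treatment and at 40 minutes, fit a line to field EPSP slope against fibre volley amplitude. LTD (%) is 100 × (1 − gradient after / gradient before).
4. Fit LTD = maximum × C^h / (EC50^h + C^h), with concentration C and a free Hill slope h. Compare maxima and EC50 values separately using extra sum-of-squares F tests.

The evidence for these concentrations is limited, so report capacity only if 1 and 3 mM agree and the plateau is well constrained. Confirm that fibre volleys stay stable and that combined mGlu1 and mGlu5 antagonists prevent the millimolar effect.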